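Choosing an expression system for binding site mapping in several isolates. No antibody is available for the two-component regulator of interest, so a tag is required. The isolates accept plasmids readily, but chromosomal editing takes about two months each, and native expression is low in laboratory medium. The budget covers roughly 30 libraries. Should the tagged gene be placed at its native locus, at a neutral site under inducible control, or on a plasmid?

I'd use a low-copy plasmid with a titratable promoter. Your isolates take plasmids readily, and two months of editing could leave you with a native tag too weakly expressed to map. The main cost is that excess regulator can occupy weak sites, so use the lowest induction that gives clear enrichment as your baseline.

Start with 3xFLAG and try both termini, since either can interfere with function. Check that the fusion regulates a known target, ideally by complementing an existing mutant. Then test four or five inducer concentrations per isolate for 30 to 60 minutes, choosing that baseline and a dose about fourfold higher, and checking by Western that protein rises. Confirm enrichment by ChIP-qPCR, including uninduced controls, before sequencing. If no target is known, the regulator's own promoter is a good candidate.

Many response regulators need phosphorylation to bind well, so include the activating signal if you know it. Otherwise, an aspartate to glutamate phosphomimic is worth testing, though it only works in some regulators.

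Isolates with equal protein can differ severalfold in phosphorylation, hiding sites in either the less or the more phosphorylated one. Extra induction may recover sites in one while raising background in another, hence the two doses. Regulators vary in this, so check yours on Phos-tag gels with cold, unboiled extracts. Read those alongside enrichment at each site and dose, separating promoter from non-promoter peaks, before calling anything isolate-specific.

For four isolates, I'd divide the libraries this way:

- Sixteen cover tagged ChIP at both doses in biological duplicate.
- Four cover an untagged pulldown from each isolate, to expose antibody artifacts.
- Four cover inputs, to correct for copy number.
- Six remain for uninduced controls, repeats or validation.

The chromosomal options win in particular circumstances:

- An inducible copy at a neutral site is better if plasmids are unstable, expression cannot be matched, or you need conditions where selection is impractical.
- The native locus is better if you find a condition that turns the gene on and need to measure physiological occupancy.

The plasmid data will tell you where the regulator can bind in each isolate. If you also want to claim that it normally does, start a native tag in one representative isolate now and use it later to check your main sites by qPCR. Before cloning, compare the regulator's protein sequence across isolates: if it is identical, one construct serves them all, and otherwise each should get its own allele.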